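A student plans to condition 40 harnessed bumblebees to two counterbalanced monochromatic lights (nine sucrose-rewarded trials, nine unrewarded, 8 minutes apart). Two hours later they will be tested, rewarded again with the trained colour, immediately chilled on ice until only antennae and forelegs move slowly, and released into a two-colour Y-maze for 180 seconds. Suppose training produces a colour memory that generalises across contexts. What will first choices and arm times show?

If the memory generalises across contexts, bees should approach the light that predicted sucrose, even though they learned it while harnessed and are now walking freely. First choices and arm times should both favour the rewarded colour.

The step that might undo this is the chilling, since cold can cause amnesia in bees. To hide transfer, it would have to erase the colour memory or prevent its retrieval in the maze. Cooling mainly disrupts memories in the first minutes after learning, and repeated, spaced trials produce a much more resistant trace. These bees have had nine rewarded trials in a spaced series, followed by two hours for consolidation. The cooling is also light, stopping while the antennae and forelegs still move.

The final reward does come immediately before the ice, so its contribution could be lost. That is only one pairing on top of nine, however, and the preference does not depend on it. Recall can make an older memory temporarily modifiable, but brief, partial cooling is unlikely to abolish one this well trained within minutes. Bees may be sluggish as they rewarm, which would delay entry into either arm without directing them towards the wrong colour.

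The expected transfer should therefore appear. More than half of the bees should first enter the arm showing their rewarded colour, and on average they should spend more of the 180 seconds there than in the other arm. The exact margin cannot be predicted, although with 40 bees choosing, 27 or more correct first choices would exceed chance in a two-sided binomial test. An innate bias may make the preference stronger for one wavelength, but counterbalancing cancels that in the pooled result, and preference should shift between the two training groups towards whichever colour was rewarded.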